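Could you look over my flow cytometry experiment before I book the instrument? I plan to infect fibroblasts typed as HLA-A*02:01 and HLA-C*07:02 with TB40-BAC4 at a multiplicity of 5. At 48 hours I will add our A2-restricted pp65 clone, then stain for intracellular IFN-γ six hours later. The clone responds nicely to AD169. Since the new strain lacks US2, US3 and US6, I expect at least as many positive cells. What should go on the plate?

Build the plate so that it remains interpretable if your main sample looks uninfected. With this strain and schedule, pp65 recognition can fall to background, and IFN-γ before or after infection may not restore it. Your virus still has US11, which acts strongly on A*02:01. Your AD169 response probably depends on that strain's exceptional pp65 load being presented before evasion sets in. Flow cytometry needs the same surface peptide as a secretion assay, so I would plan it this way.

1. Set up uninfected, peptide-loaded and AD169-infected fibroblasts beside the TB40-BAC4 wells, all from your typed line.
2. Obtain an HLA-C*07:02-restricted IE-1 clone and give it parallel wells, including its own peptide control. That allotype largely escapes US11, so it can show that your infected cells are recognizable.
3. Boost this control with a set of targets given 300 U/mL IFN-γ for 72 hours before infection. Wash them before adding either clone.
4. Use your usual secretion inhibitor, gate on live CD8+ cells, and collect enough events to distinguish a small response from background.
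5. From the percentages of IFN-γ-positive cells, calculate (infected − uninfected) / (peptide-loaded − uninfected) for each clone.
6. Read a pp65 value near zero as poor presentation if its peptide control works and the IE-1 clone sees the infected cells. If only peptide activates either clone, stain the fibroblasts for IE-1. Do not name US11 as the cause without a matched virus lacking it.

Treat the blank result as a possibility to check, since the evidence covers few conditions and other labs' findings are mixed. Engineered pp65-specific T cells cultured with targets from the moment of infection can respond clearly to TB40. If you need a positive signal, use one stock to try earlier addition, different multiplicities and more avid effectors, changing one thing at a time. Timing alone may not solve it.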